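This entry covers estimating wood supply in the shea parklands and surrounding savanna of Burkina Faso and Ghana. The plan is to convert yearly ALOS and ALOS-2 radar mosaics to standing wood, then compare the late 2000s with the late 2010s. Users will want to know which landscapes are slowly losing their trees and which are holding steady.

1. Look along orbit boundaries and at unchanged stands. Stripes and sensor offsets can counterfeit biomass change in southern African woodland, so parklands warrant checking.
2. Equalise the sensors using stable tree cover, because experience indicates that moisture explains their mismatch incompletely.
3. Blend several years for each period, reducing a year's weight wherever its comparisons with the other period are outliers, so that one odd acquisition cannot dominate.
4. Compare with ordinary averaging and any moisture correction you use, since this feasible weighting is no proven winner. Keep the processing that minimises striping and change in stands withheld from calibration.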